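Even a hundredfold excess of a weak, greasy drug may not stop its light-activated analogue from labelling a real binding pocket. Perhaps both molecules fit at once. If I accepted only pockets where the drug blocked labelling, I would cross that one off.

My Listeria reading has a similar shape. Some long-term residents of food plants give no DNA pattern with one of two typing enzymes, possibly owing to methylation. Insisting on two patterns hides their persistence. The chemistry differs, but each criterion assumes that all true cases behave like the best-known ones.

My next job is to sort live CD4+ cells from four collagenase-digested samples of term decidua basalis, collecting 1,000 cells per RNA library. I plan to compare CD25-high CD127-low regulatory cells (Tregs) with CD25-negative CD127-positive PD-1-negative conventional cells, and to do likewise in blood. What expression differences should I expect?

Low CD127 is my competition test, and decidual Tregs that express CD127 are my crossed-off pockets. Demanding three markers of conventional cells resembles demanding both enzyme patterns, because it removes a whole class, the activated cells. I would expect an impressively clean contrast, partly of my own making, with shared activation genes credited to Tregs.

I can't revisit cells sent to waste, so I'll change the gates now. Decidual Tregs will be CD25-high CD26-low. Conventional cells will be CD25-low/intermediate with no PD-1 restriction, as PD-1-high FOXP3-negative cells are probably effectors rather than another regulatory subset. Blood stays on CD25/CD127.

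Because other labs' findings are inconsistent, I'll first fix spare digest from several donors and overlay FOXP3/Helios double-positive cells on both plots. If CD26 helps here, it should recover more of them at acceptable purity.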